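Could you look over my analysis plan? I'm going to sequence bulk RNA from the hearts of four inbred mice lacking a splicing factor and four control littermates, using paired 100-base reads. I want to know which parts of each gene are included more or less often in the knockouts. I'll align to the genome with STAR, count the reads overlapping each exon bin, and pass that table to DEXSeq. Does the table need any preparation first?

Your raw counts are the right input. Extra preparation matters when Salmon apportions ambiguous reads among isoforms, which inflates the variance of transcript counts. In simulations, dividing those counts by their quantification overdispersion controls DEXSeq's gene-level false discovery rate but doesn't help every tool. Results differ between labs, so that choice needs checking on simulated reads. You are counting exon bins directly from genome alignments, which leaves no probabilistic isoform assignment to divide out. Give DEXSeq the table unchanged, let it estimate size factors and dispersions, and test exon usage as planned.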